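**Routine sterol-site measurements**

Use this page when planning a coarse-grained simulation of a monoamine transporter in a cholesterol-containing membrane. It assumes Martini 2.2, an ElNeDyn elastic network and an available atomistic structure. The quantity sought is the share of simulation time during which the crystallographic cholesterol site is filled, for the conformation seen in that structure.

1. Restrain the site's core-facing tyrosine (Y274 in the human dopamine transporter) inward throughout equilibration and production. With only the network, it swings into the membrane in these simulations, considerably changing cholesterol binding.

2. Confirm that it stays inward by plotting the distance from its outermost bead to a core backbone bead against the mapped atomistic value. Backbone deviation does not measure ring orientation.

3. Run an unrestrained set as well, since whether the outward state is artificial remains unsettled. Report both occupancies, identifying the restrained one as the core-facing model.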